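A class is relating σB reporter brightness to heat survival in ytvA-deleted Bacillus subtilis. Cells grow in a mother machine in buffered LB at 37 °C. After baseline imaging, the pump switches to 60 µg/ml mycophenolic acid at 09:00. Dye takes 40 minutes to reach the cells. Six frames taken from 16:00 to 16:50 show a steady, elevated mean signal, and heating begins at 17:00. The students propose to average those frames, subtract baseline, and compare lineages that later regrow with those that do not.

**Question 1. When would fluorescence just before a challenge be a poor measure of the full response, and does that apply here?**

It is poor when the schedule does not match the stressor. CCCP at 40 µM gives half-maximal signal in about 20 minutes and a transient peak. Mycophenolic acid at 60 µg/ml takes about 190 minutes to get halfway and then stays high, so reading it within an hour misses most of the response.

Here the drug arrived at 09:40. The six frames span 380 to 430 minutes of exposure, which is more than six hours, and their mean is steady. The cells are on the plateau, so the students can proceed as proposed.

**Question 2. How should they calculate and compare the scores?**

For each lineage, they add the six fluorescence values, divide by six, and subtract that lineage's mean pre-drug fluorescence. Averaging reduces frame noise, and subtraction removes differences that existed before treatment. All six frames precede heating, so heat damage cannot have affected the score.

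They should inspect those frames for dying cells and crowded channels, and compare averages with and without the affected lineages. Exclusions must use only images from before 17:00. They then classify each remaining lineage by regrowth and compare scores between the groups, or fit a logistic regression of regrowth on score. No timing correction or longer pretreatment is needed.

**Question 3. What can they conclude from the comparison?**

Higher scores among survivors would show that established reporter induction is associated with heat survival. Similar scores would mean that no association was detected at the precision of this experiment, and incomplete induction would not explain it.

To attribute protection to σB, they would also need DMSO and ΔrsbP controls and elongation measurements, because hours of guanine nucleotide depletion could affect survival by other routes.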